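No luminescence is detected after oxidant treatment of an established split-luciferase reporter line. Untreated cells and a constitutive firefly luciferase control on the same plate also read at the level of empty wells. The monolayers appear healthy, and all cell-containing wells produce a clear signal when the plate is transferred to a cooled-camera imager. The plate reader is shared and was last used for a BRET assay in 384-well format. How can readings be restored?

The reader is probably still configured for BRET, since the imager confirms that the cells emit light. Load a fresh luminescence protocol and check the following:

- Select open, unfiltered emission and the luminescence optic module, because a BRET donor filter blocks most firefly light.
- Set the correct plate format, aperture and read height, as 384-well settings can misalign the detector.
- Use top reading for opaque plates, about one second of integration and automatic or high gain.

Test each change on the constitutive firefly wells with fresh luciferin. If they remain blank, restart the reader and ask its manager to check the shutter and detector. Meanwhile, quantify unsaturated camera images. Once readings return, save a named protocol and treat fresh wells, since the oxidant response may have passed.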